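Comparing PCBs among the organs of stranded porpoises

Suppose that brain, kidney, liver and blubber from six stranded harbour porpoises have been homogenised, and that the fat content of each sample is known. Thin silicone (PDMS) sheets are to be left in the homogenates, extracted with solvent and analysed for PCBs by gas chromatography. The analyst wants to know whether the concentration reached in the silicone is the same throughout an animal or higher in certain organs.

Silicone absorbs a little lipid, and the PCBs in that lipid end up in the extract. Dividing the extracted amount by sheet mass therefore overstates the concentration in the polymer.

The excess differs among organs, and fat content does not predict it. Expect a sheet to gain roughly 0.3% in brain but 0.6% in kidney, although kidney is much leaner. An adjustment scaled to fat content would rank these organs backwards, while a single shared adjustment would miss differences of twofold or more. Each sheet must be corrected with its own weight gain.

1. Clean the sheets with solvent, dry them and record each initial mass, m, on a microbalance. Include replicates, procedural blanks and at least two thicknesses between 125 and 350 µm.
2. Provide enough homogenate that the sheets remove less than 5% of its PCBs.
3. Equilibrate at 4 °C. Oily blubber needs two to three days without mixing. In lean tissues, move the sheets eight to ten times daily for seven to nine days.
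4. Wipe, rinse briefly with water, dry and reweigh. Calculate f = (final mass − m)/m for every sheet.
5. Extract each sheet and determine the blank-corrected amount, A.
6. Calculate the polymer concentration as C = A/[m(1 + Kf)]. Use the congener's lipid/PDMS partition coefficient for K, or 23 as a rough fallback. The lipid-based concentration is K × C.
7. Confirm equilibrium by checking that the thicknesses agree on C. Then compare organs within each porpoise, with and without correction.

Uncorrected values run about 7% high at a gain of 0.3%, 15% high at 0.6% and 28% high at 1.2%. The kidney-to-brain ratio thus shifts by only about 7%, which matters chiefly for small contrasts.

The evidence for these typical gains is thin, individual animals may reverse the order, and weight is only a proxy for lipid. Judge your own gains against the blanks and replicates, especially in brain.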